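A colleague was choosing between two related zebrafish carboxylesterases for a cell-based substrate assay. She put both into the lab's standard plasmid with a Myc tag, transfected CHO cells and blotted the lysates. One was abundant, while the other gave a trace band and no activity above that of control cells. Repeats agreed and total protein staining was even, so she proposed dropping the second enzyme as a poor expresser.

Reclone both esterases into a plasmid with a different 5′ untranslated region before dropping either, and leave the tags and Kozak sequences alone. Her comparison looks fair, but one backbone can suit a coding sequence and severely limit its close relative. Careful repeats simply reproduce that limitation.

She should run the old and new constructs together, from two or more preparations apiece, and dilute the lysates to find a quantifiable range. After correcting for total protein, she should divide the weak signal by the strong signal for each plasmid. If that ratio consistently climbs toward one in the new plasmid, the label of poor expresser is unjustified. If it stays put, an intrinsic cause is more likely. Rescue is not assured, because the supporting evidence is narrow.

The negative assay is also inconclusive, since there may have been too little enzyme to detect. She should repeat it at equal measured abundance, using whichever plasmids achieve that, subtract the control cells' activity, and include an inactive mutant that accumulates normally.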